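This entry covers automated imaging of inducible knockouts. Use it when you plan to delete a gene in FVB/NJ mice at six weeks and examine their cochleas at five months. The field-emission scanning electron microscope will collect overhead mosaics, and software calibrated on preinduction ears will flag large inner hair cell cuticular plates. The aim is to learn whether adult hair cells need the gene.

The software's flags come from outline area, which cannot distinguish diap3-related swelling from the wild-type enlargement present by four months in one FVB/NJ colony. Ours may share that change.

1. Include five-month wild-type littermates, identically dosed, prepared and imaged, because preinduction ears cannot reveal later background changes.
2. Score bundles separately, since fusion tracks hearing deficits in diap3 mice and enlargement does not.
3. Run both control ages blind to see whether flags increase with age.
4. If many older controls are flagged, size is ambiguous, so require additional evidence before blaming the deletion.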